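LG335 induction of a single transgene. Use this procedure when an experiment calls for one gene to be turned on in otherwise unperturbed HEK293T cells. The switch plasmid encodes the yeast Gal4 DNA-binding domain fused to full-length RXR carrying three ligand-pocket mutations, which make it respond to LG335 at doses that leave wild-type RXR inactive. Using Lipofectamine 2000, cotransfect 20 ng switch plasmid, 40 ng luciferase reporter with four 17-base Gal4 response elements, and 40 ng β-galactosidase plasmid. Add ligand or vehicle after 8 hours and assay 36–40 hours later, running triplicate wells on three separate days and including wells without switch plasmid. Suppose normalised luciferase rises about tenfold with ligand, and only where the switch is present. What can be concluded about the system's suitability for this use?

Let's draw the switch: a Gal4 DNA-binding domain attached to the whole of RXR. The tenfold rise, dependent on both ligand and switch, shows that it activates our reporter. But we also need the rest of the cell left alone.

Full-length RXR brings its own DNA-binding domain and dimerisation surface. The pocket mutations change which ligand activates it, while leaving its DNA recognition intact. We therefore have an LG335-responsive protein that can occupy natural RXR elements, alone as a homodimer or with endogenous partners.

Could that be negligible? It would need to be scarce relative to native RXR, or unable to reach those sites. Even 20 ng of plasmid can give substantial expression in transfected HEK293T cells, and adding Gal4 is unlikely to disable RXR binding. Our controls would miss the effect, because wells without switch lack the responsible protein and the Gal4 reporter does not monitor RXR elements.

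We can conclude that induction works, but not that it is confined to one gene. Activation through natural RXR elements is likely, although its extent needs measuring. We should test a DR1 reporter and endogenous transcripts with and without switch and ligand. For this use, we should rebuild with Gal4 fused only to the mutant ligand-binding domain, then retest, since that domain can still bind partner receptors.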